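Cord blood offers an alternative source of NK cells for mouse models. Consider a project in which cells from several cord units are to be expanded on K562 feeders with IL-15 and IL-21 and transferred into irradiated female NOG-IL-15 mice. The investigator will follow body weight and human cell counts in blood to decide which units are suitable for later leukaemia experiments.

Feeding cytokines until harvest could make a useful unit look unsuitable. Human NK cells transferred directly from such cultures cause brief, donor-dependent weight loss in these mice, whereas washed and rested cells spare the animals and engraft at least as well. For cord cells, begin with the same approach: wash, then culture without any cytokine for the final two days. As laboratories report differing outcomes, first compare weight and engraftment using one unit's cells with and without the rest. Barring failure there, rest every unit equally before ranking them.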